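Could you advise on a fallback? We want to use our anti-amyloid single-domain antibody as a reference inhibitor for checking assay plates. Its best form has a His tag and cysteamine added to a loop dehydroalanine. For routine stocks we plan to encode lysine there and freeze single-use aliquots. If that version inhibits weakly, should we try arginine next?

Both candidates assume that the benefit lies wholly in the side chain, however it got there. But a reaction can also change the structure that carries a group, and swapping groups won't restore that change. Your chemistry leaves a D/L mixture at the alpha carbon and may nudge the loop. Nobody knows whether either explains such gains, but arginine would be just as purely L as lysine, and could cost you another cloning round for another weak standard.

On limited evidence, lysine can lack the adduct's benefit even when given the same chemical treatment, so I'd return to the cysteine precursor. Treat reduced, desalted protein at 75–100 μM with 500 equivalents of 2,5-dibromohexanediamide for five hours at pH 8 and 37°C. Then add 500–1,000 equivalents of cysteamine for about an hour, following both steps by LC-MS. Assay each batch before it becomes a reference, because mass won't reveal the epimer ratio.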